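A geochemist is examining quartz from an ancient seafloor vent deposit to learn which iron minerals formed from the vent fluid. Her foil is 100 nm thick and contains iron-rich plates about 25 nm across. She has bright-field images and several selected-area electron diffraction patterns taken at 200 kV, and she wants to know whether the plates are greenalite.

Electrons crossing 25 nm of plate also cross 75 nm of quartz. Some diffract in both, so spots appear at the reciprocal lattice vectors g(plate), g(quartz) and g(plate) ± g(quartz). Subtracting quartz spots leaves that third set behind.

Both unwanted sets require crystalline quartz, which amorphizes faster than greenalite at 200–300 kV. Therefore, illuminate the whole selected area, without fully focusing, until quartz spots become a halo near 4 Å. Then record plates edge-on, requiring both 7.2 Å basal planes and a roughly 23 Å superlattice. Dose thresholds are unmeasured, so try a spare plate first.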